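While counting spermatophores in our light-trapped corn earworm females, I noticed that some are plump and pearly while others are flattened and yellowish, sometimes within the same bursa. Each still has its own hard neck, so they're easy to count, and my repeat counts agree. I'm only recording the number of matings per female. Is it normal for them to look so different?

Yes, that's normal. The plump, pearly spermatophores are from recent matings, and the flattened, yellowish ones are generally older, having been emptied and partly digested. Finding both in one bursa is just what you'd expect from a female that has mated on different nights.

The hard neck persists after the body collapses, so counting one mating per neck is the right approach, and your repeat counts show that you're scoring them consistently. Include the flattened ones and carry on. In a crowded bursa, tease the contents apart in a drop of saline, since an old remnant can hide behind a fresh spermatophore.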